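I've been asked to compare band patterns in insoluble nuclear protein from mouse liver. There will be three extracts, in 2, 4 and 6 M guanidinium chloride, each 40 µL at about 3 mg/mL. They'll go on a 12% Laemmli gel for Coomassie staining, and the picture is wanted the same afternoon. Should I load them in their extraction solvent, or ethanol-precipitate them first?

My solvent will form a solid with something the separation needs. That sounds fatal, but a visible deposit doesn't tell me where the analyte is. If enough moves on early, and I clear what remains, a separation may survive.

Here the deposit is guanidinium dodecyl sulfate, and enough SDS-coated protein probably enters the gel while it stays behind. Expecting blank lanes would overestimate the damage and commit me to a cleanup I can do without. I can't assume full recovery, but I only need patterns.

So I'll load directly, since extracts at about 3 M can give resolved, stainable lanes. That concentration is a working value from experience, and all three should match it. The 2 M extract gets 8 µL of 8 M stock, the 4 M gets 13 µL of water, and the 6 M gets 40 µL of water. I'll allow for those dilutions when matching loads.

Then I'll add one volume of 5× Laemmli buffer to four of sample, boil and load promptly. I'll run at 80 V until precipitate has formed and the dye is in the stacking gel, since flushing sooner could wash out my sample. Then I'll switch off, flush the wells, replace the gel compartment's running buffer and finish normally.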